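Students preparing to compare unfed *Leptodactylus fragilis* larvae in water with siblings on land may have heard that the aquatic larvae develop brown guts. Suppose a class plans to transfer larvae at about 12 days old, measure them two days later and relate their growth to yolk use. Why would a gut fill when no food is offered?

The larvae probably swallow something in the apparently clean water, although the material could be their own waste. Within two days they show brown contents, signs of feces and no visible yolk, while their smaller, foam-building siblings remain packed with yolk. Faster yolk use probably contributes to the size gap; whether swallowed material adds growth is uncertain. Size alone cannot separate these sources. Photograph both groups from below, recording yolk and other contents separately. Wherever unexplained contents appear, name both yolk use and incidental feeding as possible contributors.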